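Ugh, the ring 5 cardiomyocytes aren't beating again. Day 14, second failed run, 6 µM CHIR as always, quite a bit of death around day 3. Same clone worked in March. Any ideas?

With death around day 3, my best bet is that 6 µM CHIR is now too harsh, since its effective dose shifts with density and lot. In order, I'd consider these causes:

- The starting density may be off. Seed by count, aiming for 80 to 95% confluence at induction, because sparse wells tolerate CHIR poorly.
- A reagent may have changed since March. Make fresh CHIR and Wnt inhibitor stocks, compare B27 lots, and confirm that it is minus insulin.
- The culture may have drifted. Rings can be lost or rearranged with passage, so thaw a vial from around March, and test for mycoplasma. If failures continue, compare both stocks by SNP array as well as karyotype, since a ring seen in every metaphase can still have lost large segments.

The quickest test is one plate with 3, 4, 5 and 6 µM CHIR at two densities, keeping your usual timing, alongside a reliable control line. If both lines fail throughout, suspect reagents. If only the ring line does, move to the earlier vial or a second clone, checked with its own array. Brachyury staining of spare wells at day 2 gives an early read on mesoderm induction.

Before binning this run, feed with insulin-containing medium, check it warm over a few more days, and stain for troponin T, since cardiomyocytes can be present without beating.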